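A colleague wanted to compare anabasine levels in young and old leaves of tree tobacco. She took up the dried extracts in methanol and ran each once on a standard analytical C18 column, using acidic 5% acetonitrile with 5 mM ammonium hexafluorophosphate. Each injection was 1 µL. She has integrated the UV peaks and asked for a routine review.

These peaks need checking before the leaves are compared. With so little chaotropic counterion providing retention, a methanol injection can distort a peak differently each time, even below a thousandth of the void volume. She should rerun with about 20 mM hexafluorophosphate and take up the residues in mobile phase. If neither change is possible, she should halve the injection to 0.5 µL. This behavior is known from nicotine and may differ for anabasine, so she should superimpose about six runs of her richest extract and look for changing shoulders, widths or tails.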